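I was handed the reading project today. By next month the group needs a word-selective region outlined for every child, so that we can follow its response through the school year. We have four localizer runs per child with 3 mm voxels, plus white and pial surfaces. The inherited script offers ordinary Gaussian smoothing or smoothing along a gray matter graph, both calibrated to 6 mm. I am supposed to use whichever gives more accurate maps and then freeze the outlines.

Every later measurement inherits these outlines, so I need to know why one option would score higher. Does 6 mm mean the same thing in both? The calibration only tells me how far signal spreads along available connections. Cortex is roughly one voxel thick here, so the graph has far fewer neighbors to average. It could win just by doing less, in which case a small Gaussian would serve equally well.

That makes two controls essential: unsmoothed maps, and a Gaussian that removes as much noise as the graph does.

1. I will hold out each run in turn and build its reference from the other three. Sharing a run would probably reward leaving its noise intact.
2. I will process the held-out run without smoothing and with each option at 3, 6, 9 and 12 mm.
3. I will feed a few hundred unit-variance white noise images through each child's own grid and graph. Any resampling goes in too, since upsampling itself smooths. The variance across outputs gives each gray matter voxel's effective number of averaged voxels, N = 1/variance.
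4. For each graph setting, I will shrink a Gaussian until the median N agrees. Real noise is spatially correlated, so this match is approximate, and I will compare the actual model residual variances as well.
5. I will plot Dice, correlation and absolute error against N. One shared curve would mean that averaging suffices to explain the gap. A graph advantage at equal N would support using anatomy. If neither beats the unsmoothed maps, I will write that the better option degraded agreement less.
6. I will tabulate between-run reliability and the fraction of active voxels in gray matter separately, because a repeatable outline can still be misplaced.

The graph may really help, and I cannot tell how much in advance. I will freeze the outlines after seeing those plots.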